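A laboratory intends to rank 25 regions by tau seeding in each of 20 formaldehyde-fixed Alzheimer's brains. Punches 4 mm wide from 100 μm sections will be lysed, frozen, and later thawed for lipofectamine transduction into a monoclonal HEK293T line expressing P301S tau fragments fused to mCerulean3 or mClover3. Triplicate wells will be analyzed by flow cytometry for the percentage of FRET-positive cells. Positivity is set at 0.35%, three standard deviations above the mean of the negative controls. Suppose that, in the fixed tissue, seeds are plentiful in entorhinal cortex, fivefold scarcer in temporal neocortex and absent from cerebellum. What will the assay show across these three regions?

Let's imagine we get the regional order wrong although our negative controls look clean, and trace back to what could have caused it.

We might blame freezing or a weak assay run. To reverse entorhinal and temporal cortex, either would have to introduce about a fivefold bias between them. Tau seeds are sturdy aggregates that tolerate a freeze and thaw well, and all our lysates get the same treatment. Transduction efficiency does vary between runs, but it tends to move samples together, and a monoclonal line limits cellular variation. Running each brain's regions together leaves little room for a reversal.

Further back is fixation, which negative controls cannot check for lost activity. Crosslinking can reduce seed recovery, but fixed tau aggregates can still seed, and our fivefold difference is already specified in the fixed tissue. We would need a large regional difference in extraction from equally sized punches, which is unlikely with thin sections processed alike.

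Finally, the percentage of positive cells flattens at high seed loads, because a cell counts only once. That could compress the gap, but erasing it would require both cortical samples to be near the plateau, which is unlikely with so little tissue.

We should see the highest FRET-positive percentage in entorhinal cortex, a lower but probably clearly positive value in temporal neocortex, and cerebellum at background, below 0.35% apart from an occasional borderline well. The ranking should hold, although the cortical readings need not differ by exactly fivefold.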